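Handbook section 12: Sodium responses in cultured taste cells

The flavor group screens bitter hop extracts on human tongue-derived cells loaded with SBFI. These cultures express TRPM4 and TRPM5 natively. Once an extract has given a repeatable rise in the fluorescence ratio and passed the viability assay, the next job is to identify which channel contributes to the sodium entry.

Most people would add a blocker and expect less signal, but blockers can create signals of their own. In HGT-1 gastric cells, 500 μM TPPO rivals 3 mM caffeine and roughly doubles the response when combined with it, although TRPM5 knockdown removes most of caffeine's effect. Viability gives no warning. Nicotine lowers baseline sodium, and 9-phenanthrol overlaps SBFI spectrally.

1. Silence each channel separately to avoid these confounds. Include mock and non-targeting controls, and confirm by qPCR.
2. Give each group vehicle and extract, using six wells each in at least four independent runs, because changes are small.
3. Record the 340/380 nm ratio (R) at 500 nm emission for 30 minutes. Calculate response as R(extract)/R(vehicle) − 1, so each group has its own baseline.
4. Calculate inhibition as 1 − response(knockdown)/response(control). Reproducible inhibition supports involvement.
5. Repeat without extracellular sodium, which should abolish true entry.
6. Titrate any blocker alone, since other doses and cells may behave differently. If every dose shifts the baseline, trust knockdown, because subtraction may miss inhibition.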